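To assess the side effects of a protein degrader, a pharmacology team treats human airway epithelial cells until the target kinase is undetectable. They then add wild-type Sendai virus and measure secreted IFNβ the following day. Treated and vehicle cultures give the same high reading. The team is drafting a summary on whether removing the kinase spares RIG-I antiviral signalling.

Writing "RIG-I is spared" would turn one unchanged output into a claim about an entire pathway. The proper test follows from how that output is produced.

First, the reading reflects both the cell and the virus, which supplies activating RNA together with its interferon antagonists, C and V. A partial host defect can be invisible with that combination. Hence the priority is to change the input. Compare wild-type with established C- or V-deficient Sendai at identical dose and timing, then use Newcastle disease virus, and eliminate viral proteins altogether by transfecting in vitro-transcribed double-stranded RNA.

Second, RIG-I activates IRF3, IRF7 and NF-κB, and interferon can survive weakness in one arm. Hence each input needs IRF3 dimers, IRF7 phosphorylation, early IFNα, IL-6 and IκBα mRNA measured alongside IFNβ.

Third, a deficit caused by kinase loss should disappear when the kinase returns. Hence the revealing stimulus should be repeated with a degradation-resistant version.

Only uniformly normal responses justify "spared" in these cells. This reasoning extends sparse evidence from one mouse fibroblast adaptor, and antagonism remains an unproven explanation.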